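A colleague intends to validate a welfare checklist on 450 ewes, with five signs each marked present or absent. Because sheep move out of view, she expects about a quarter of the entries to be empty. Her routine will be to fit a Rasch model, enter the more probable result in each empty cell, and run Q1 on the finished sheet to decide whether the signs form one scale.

My review asks for one change. With that many gaps, entering the more probable result makes Q1 reject a true model most of the time, even if sheep wander off entirely at random. She could lose sound signs. She should fit only the recorded entries by marginal maximum likelihood, which keeps false rejection much nearer 5%. If she needs a full sheet, she should draw "present" with probability 1/(1 + exp(δ − θ)), where δ is the sign's difficulty and θ the ewe's level. Her reported difficulties should come from the unfilled sheet.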